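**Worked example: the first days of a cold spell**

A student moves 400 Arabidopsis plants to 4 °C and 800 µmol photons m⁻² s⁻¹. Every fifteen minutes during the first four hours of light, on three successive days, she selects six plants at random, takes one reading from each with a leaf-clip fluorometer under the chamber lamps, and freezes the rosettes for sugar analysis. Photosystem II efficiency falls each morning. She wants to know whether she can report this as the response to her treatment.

Closely spaced readings are a concern when the same chilled tissue receives saturating pulses again and again. Limited evidence suggests that, over days of bright light, measuring more often than hourly can inhibit plants enough to resemble cold injury. Experiments that follow individuals therefore begin with a 60-minute interval.

Here, each plant is measured once and then harvested. The leaf clip delivers its pulse locally, so plants awaiting selection receive none. The fifteen-minute spacing describes the student's timetable, and no leaf carries a history of earlier pulses into its reading.

She should proceed with the ordinary analysis. For each plant, she calculates ΦPSII = (Fm′ − F′)/Fm′, where F′ is fluorescence under the lamps and Fm′ is the maximum during the pulse. She then plots the mean and standard error at each time and fits the trend with individual plants as replicates. She needs neither wider spacing nor an extra control for accumulated pulses, and can report the decline as the course of efficiency under combined cold and bright light.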